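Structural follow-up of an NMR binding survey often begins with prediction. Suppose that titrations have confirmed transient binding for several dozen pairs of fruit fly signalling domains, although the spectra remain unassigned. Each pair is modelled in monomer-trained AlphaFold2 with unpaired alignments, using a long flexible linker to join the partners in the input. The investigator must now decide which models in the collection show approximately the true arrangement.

A confidently folded model can still be wrongly docked, which makes overall pLDDT a poor guide. Interface pLDDT and pTM are more informative, with little between them, but interface energy discriminates better, probably because incorrect predictions often form only glancing contacts. Interface pLDDT closes the gap only when the aim is to recognise highly accurate poses.

Delete the linker and label the partners as separate chains. To keep clashes from dominating, apply Rosetta FastRelax with backbone and side-chain coordinate constraints and no ramping. Allow input side chains, extra rotamers (-ex1, -ex2), hydrogen optimisation and His/Asn/Gln flips. Then calculate cross-interface energy in InterfaceAnalyzer with REF15. A value near −16 Rosetta units or lower marks a probable success. A pTM above 0.8 adds support but is not required.

Laboratories disagree on how widely the advantage holds. Verify it on similar solved complexes prepared identically, choosing the threshold that maximises sensitivity plus specificity and bootstrapping by complex. It should not be assumed for obligate complexes or AlphaFold-Multimer.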